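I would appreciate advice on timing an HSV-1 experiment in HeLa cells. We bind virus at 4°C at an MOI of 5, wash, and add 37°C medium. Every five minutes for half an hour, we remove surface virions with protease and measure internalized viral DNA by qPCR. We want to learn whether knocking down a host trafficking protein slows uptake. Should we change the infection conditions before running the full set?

Keep your conditions. Cold binding falls short when samples must represent stages of viral gene expression, because cells start expressing at different times even after simultaneous nuclear entry. That is when a shift to 39°C and an MOI near 20 help. You are counting internalized genomes, so your measurement is complete before that variation comes into play. Cold binding followed by warming to 37°C gives uptake the starting line it needs. Warm control and knockdown wells identically, subtract the signal from a protease-treated well kept cold, and compare the curves.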